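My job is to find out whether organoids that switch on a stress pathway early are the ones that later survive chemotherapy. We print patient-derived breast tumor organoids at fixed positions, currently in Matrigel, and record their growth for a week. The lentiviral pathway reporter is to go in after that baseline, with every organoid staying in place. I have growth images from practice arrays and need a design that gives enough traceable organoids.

Most people would first pipette vector over the Matrigel, but that would leave almost nothing labeled to relate to survival. I will instead print near the surface of cold Matrigel mixed 1:1 with packed 0.5 wt% alginate microgels, set it at 37 °C and add vector after the baseline week. Although both ingredients sound restrictive, I can provisionally expect eight or nine organoids in ten to be labeled. The evidence covers one organoid type and one reporter, so I will pilot ours beside pure Matrigel, suspension and vector-free controls, also counting labeled cells within organoids.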